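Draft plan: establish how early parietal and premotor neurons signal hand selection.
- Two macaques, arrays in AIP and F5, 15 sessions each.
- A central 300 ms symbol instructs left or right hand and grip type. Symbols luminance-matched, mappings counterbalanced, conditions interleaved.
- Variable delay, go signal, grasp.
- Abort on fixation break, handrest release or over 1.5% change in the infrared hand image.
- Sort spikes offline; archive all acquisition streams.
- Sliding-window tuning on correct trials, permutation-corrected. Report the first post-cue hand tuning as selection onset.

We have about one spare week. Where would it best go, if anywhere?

The reported onset will be the first moment at which anything makes firing differ between left-hand and right-hand trials. What else, besides selection, separates those trials?

The symbols do, but luminance matching and counterbalanced mappings allow their appearance to be separated from their meaning. Interleaving prevents electrode drift and fading motivation from lining up with one hand. Permutation correction handles the many windows tested, and fifteen sessions in each of two animals make a few more an unlikely source of much gain.

What about the hands themselves? A monkey that knows which hand it will use may shift its fingers or lighten its pressure without releasing the rest. The abort rules remove large movements, but a change below 1.5% in the infrared image is accepted, even if it occurs on the instructed side in every trial. AIP and F5 carry hand-related motor and sensory signals, so they could register such a movement. Because it would follow the instruction's meaning, it would survive counterbalancing, and the permutation test would count it as real tuning. Small gaze shifts within the fixation window could act similarly.

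Would these movements come early enough to matter? They might well follow the first neural signal, but a pass-or-fail threshold cannot show that, and timing is the whole claim. Fortunately, all acquisition streams are archived, so the continuous hand and eye traces can be examined without new recording. Muscle recordings would add sensitivity to isometric tension, but obtaining them from both arms in two animals could easily overrun a week.

Spend the week on those archived traces, comparing left and right instructions on the accepted trials with the same windows and correction used for spikes. If they never diverge, or diverge clearly after the neurons, report the onset as preceding detectable movement. If they diverge as early or earlier, re-estimate it on trials matched for hand and eye behaviour, and call it selection onset only if the tuning survives.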